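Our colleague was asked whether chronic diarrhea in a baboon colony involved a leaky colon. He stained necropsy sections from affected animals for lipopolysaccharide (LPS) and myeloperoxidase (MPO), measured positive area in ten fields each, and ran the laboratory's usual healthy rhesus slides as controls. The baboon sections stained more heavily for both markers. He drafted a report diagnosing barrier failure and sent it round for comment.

The diagnosis is not yet supported, because the cases and controls differ in species as well as health. Local staining depends on uptake, retention and resident cells in addition to leakage. African green monkeys show how this can mislead. When healthy, they have more colonic LPS and MPO than healthy rhesus, on a par with some chronically SIV-infected rhesus, although their epithelium is whole and their peripheral nodes contain almost no LPS. Whether baboons are similar has to be checked.

The essential revision is to stain healthy baboons, ideally on the same diet, in one batch with the cases. He should then ask whether the affected animals depart from that baseline by more than ordinary variation.

He should also trace claudin-3-stained epithelium and report 100 × damaged length / total length, and stain axillary nodes for LPS and E. coli. The diagnosis stands if raised staining comes with breaks and distant spread. If healthy baboons stain just as heavily, and the cases have continuous epithelium and clean nodes, the finding is local containment.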